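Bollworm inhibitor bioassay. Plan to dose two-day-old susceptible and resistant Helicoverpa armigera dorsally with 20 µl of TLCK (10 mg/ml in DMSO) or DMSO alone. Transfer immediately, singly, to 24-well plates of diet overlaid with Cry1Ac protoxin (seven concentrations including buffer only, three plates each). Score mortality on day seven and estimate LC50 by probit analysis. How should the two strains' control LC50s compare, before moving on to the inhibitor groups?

Ordinarily I'd expect the resistant strain to need much more Cry1Ac than the susceptible one. But these controls also receive DMSO, so I need to consider what that does to such a small insect.

A two-day-old Helicoverpa larva is a few millimetres long and weighs roughly a milligram or less. Twenty microlitres of DMSO weighs about 22 mg and makes a drop over 3 mm across, so the larva would be immersed in tens of times its own mass of solvent. DMSO barely evaporates, penetrates tissue readily and draws out water, and that volume can cover the spiracles. Immediate transfer would leave some behind, but even a retained film of 0.1 µl would be about a tenth of body mass or more, which is an enormous dose. Cry1Ac resistance gives no reason to expect protection from this.

Could the buffer-only wells correct for it? Abbott's correction or a natural-mortality term handles modest losses, up to roughly 10–20%, and I expect far more here. Any survivors would probably also feed poorly, reducing their intake of a toxin that has to be eaten, so their dose response would be distorted too.

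As written, I expect most or all larvae of both strains to die even without Cry1Ac, leaving no meaningful control LC50s to compare and no baseline for the TLCK groups. First check whether 20 µl is a volume or unit error. Then pilot a much smaller dose, in the tens of nanolitres and preferably in a volatile carrier, or use larger larvae, or deliver TLCK in the diet, which also reaches the gut proteases more directly. Include untreated larvae and require vehicle mortality below about 10% with normal growth. Under those conditions, the resistant strain should show the higher LC50.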